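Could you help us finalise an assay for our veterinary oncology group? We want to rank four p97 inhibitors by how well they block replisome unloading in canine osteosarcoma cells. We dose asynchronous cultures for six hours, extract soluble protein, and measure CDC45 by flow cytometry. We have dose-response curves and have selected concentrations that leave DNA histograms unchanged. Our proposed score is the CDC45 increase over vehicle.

CDC45 signal comes from working forks, stalled forks and terminated replisomes awaiting removal. A DNA histogram, meanwhile, reflects relative phase lengths and stays unchanged if everything slows together. Your score could therefore reward a compound for stopping the cycle. This appears to happen with p97 inhibition in human lines, but needs checking in dog cells.

1. Before dosing, expose parallel cultures to 10 µM EdU for 30 minutes and collect a baseline.
2. Wash, then add vehicle or each compound at its selected concentration.
3. Collect after three and six hours, and at the time untreated cells need to finish S phase. Stain for EdU and DNA.
4. Express the undivided labelled population's position as (mean DNA − G1 peak)/(G2 peak − G1 peak). Compare its gain from baseline, plus the fractions reaching 4N or dividing, after verifying that vehicle cells advanced.
5. Measure endpoint synthesis with EdU in separate cultures.

Where movement and synthesis match vehicle, score excess CDC45 in G2. Where cells lag, report the delay alongside CDC45 and leave that condition out of the unloading ranking.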